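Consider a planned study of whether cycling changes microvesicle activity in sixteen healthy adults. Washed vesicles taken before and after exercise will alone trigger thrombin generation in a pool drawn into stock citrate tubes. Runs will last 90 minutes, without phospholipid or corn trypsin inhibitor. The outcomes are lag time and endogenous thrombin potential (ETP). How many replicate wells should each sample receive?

Before counting wells, notice that the input is barely sufficient to overcome the medium's own inhibition. Under that condition, onset varies greatly and responses may be cut short by the clock. Replication can average out scatter, but it cannot supply an ending that was never recorded.

Resting vesicles opposed by tissue factor pathway inhibitor (TFPI) are such an input. Once lag times exceed 20 minutes, expect duplicates to agree much less closely. Unfinished curves give no ETP, so participants with low resting activity would drop out of the paired analysis, however many wells they received.

The plasma must therefore change first, as omitting the two additives is not sufficient. Replace the stock tubes with citrate tubes chosen for low contact activation, to keep the blank quiet. Block TFPI with inhibitory antibodies for 15 minutes at 37°C, starting the titration at 100 µg/mL. Duplicates can then agree to about 10% for lag time and 2% for ETP. Budget for two wells per sample, after a pilot confirms that precision, complete resting curves and flat antibody-treated blanks.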